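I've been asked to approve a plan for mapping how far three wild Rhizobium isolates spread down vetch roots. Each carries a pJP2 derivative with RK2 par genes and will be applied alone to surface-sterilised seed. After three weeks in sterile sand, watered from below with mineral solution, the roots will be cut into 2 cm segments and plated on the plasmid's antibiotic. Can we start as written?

The cells I count will be distant descendants of the ones I label, and nothing along the way rewards keeping the label. In any growing population, members free of a burden can gain on the rest. I'm reminded of gene editing in cultured cells, where the edited share can shrink after transfection, probably because those cells took the most toxic reagent and fall behind their neighbours.

Here the dispensable load is the plasmid itself. Bacteria near the root tip may have divided most often, so I could mistake a gradient in plasmid carriage for a limit to spread.

The par genes don't settle this. Some wild Rhizobium isolates readily lose these vectors, even with normal growth rates. I'll first grow each for about 20 generations without antibiotic, plate nonselectively and patch at least 100 colonies onto antibiotic. Since broth may not predict roots, I'll repeat that measurement on upper and lower segments at three weeks. If sensitive colonies turn up, I'll confirm their identity by strain-specific PCR and include them in the map before calling any isolate a poor coloniser.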